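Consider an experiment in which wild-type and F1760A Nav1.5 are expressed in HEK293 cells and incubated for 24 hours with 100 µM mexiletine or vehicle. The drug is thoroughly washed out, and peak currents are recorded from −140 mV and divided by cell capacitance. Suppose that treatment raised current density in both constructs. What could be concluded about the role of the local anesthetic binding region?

Lingering drug might seem likely to distort the comparison, but the washout deals with that.

The weaker link is the inference from one side chain to an entire region, when that side chain was singled out in a different assay. Removing a contact tests only the binding arrangements that rely on it. F1760 was singled out for acute block, whereas enhancement probably involves another arrangement, in which mexiletine contacts Y1767 and is too small to reach F1760 as well. Concluding that the drug works outside the region would therefore be unjustified. The result would show only that enhancement can occur without this phenylalanine.

In fact, the increase that survives F1760A disappears with Y1767A, which makes Y1767A the better first mutant. Repeat the experiment with it, dividing each transfection between treatments and keeping wild type alongside. A wild-type increase, a mutant ratio near one and a significant construct-by-treatment interaction would together support a requirement for the region, though they would not demonstrate binding directly.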